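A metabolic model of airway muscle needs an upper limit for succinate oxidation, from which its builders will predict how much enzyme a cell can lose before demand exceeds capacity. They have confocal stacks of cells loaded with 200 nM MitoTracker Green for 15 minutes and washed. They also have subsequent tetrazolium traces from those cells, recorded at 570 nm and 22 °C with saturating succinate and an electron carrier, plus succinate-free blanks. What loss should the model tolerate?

The prediction requires native capacity, which these traces probably understate. Following the signal through the calculation shows why.

1. Succinate dehydrogenase generates formazan, whose optical density is proportional to its concentration. Fit the first eight or so linear minutes, excluding nuclei, and subtract the blank slope to get s, in optical density per minute.

2. Convert this to a production rate, R = s/(26,478 M⁻¹ cm⁻¹ × L). Here L is optical slice thickness in centimetres, provided optical density scales with thickness on that microscope.

3. Let C be native capacity and J be demand, expressed in equivalent units and conditions. Losing a fraction x exhausts the reserve when (1 − x)C = J, so x = 1 − J/C.

4. Setting C equal to R assumes that staining was harmless. Ordinary MitoTracker Green loading can lower the rate even after extensive washing and with an artificial carrier present. Thus R = kC, with k probably below one, however reproducible the traces are.

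5. Substitution gives an apparent tolerance of 1 − J/(kC). This is too small, so the model would predict failure too early.

6. Stained cells alone cannot separate k from C, and there is no accepted factor to borrow. Assay 20–30 unlabelled sister cells alongside as many stained ones. Use the unlabelled mean as C in step 3, and the stained-to-unlabelled ratio as k. This also tests an effect whose generality across donors is uncertain.

7. If the model needs each cell's capacity per mitochondrial volume, repeat after 24 hours of transduction with matrix-targeted GFP, which is not known to alter the rate. Verify that against unlabelled cells, then divide each rate by that cell's mitochondrial volume fraction. Use GFP volumes throughout, because they run above MitoTracker Red volumes and neither is established as more accurate.

Finally, C describes capacity under assay conditions. It does not measure ongoing respiration, so J needs an independent source.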